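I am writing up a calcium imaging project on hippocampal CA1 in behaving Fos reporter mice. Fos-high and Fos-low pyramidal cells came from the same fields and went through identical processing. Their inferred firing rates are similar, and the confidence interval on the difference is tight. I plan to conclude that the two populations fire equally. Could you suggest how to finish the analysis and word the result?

I would change that conclusion. Identical processing probably undercounts Fos-high spikes, because induced CA1 cells in slices brighten less per action potential, even with similar kinetics and intrinsic electrophysiology. Neither shared fields nor a tight interval protects you.

With your present data, write: "Inferred rates were comparable. Since Fos-induced cells have smaller spike-evoked transients in slices, they may have fired more or in a different pattern." Keep the word "may", as the evidence is sparse and covers one reporter line. Also show transient frequency, amplitude, duration and integral individually.

For a quantitative claim, follow this plan.

1. Patch and image neighbouring cells from both groups under your own expression conditions, eliciting known spike numbers and bursts.
2. Find g, the high-to-low ratio of integrated ΔF/F per spike.
3. Given approximate linearity, estimate relative firing as your high-to-low ratio of integrated ΔF/F per second divided by g. Include between-animal uncertainty, and report a range if g depends on spike number.
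4. Run those traces through your pipeline with realistic noise to compare spike recovery between groups.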